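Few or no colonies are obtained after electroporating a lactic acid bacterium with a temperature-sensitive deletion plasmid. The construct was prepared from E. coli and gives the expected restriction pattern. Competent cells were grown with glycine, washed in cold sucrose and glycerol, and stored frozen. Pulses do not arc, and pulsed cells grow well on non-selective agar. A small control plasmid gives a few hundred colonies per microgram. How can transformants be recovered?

The likeliest problem is low competence: a few hundred colonies per microgram with a small control can easily mean none with a larger, temperature-sensitive plasmid. First confirm that recovery and plating are both at the permissive temperature, usually 28 to 30°C.

1. Raise the efficiency. Use fresh cells harvested at OD600 0.3 to 0.6, titrate glycine until growth is noticeably slowed, and test 7.5 to 12.5 kV/cm. Aim for at least 10,000 control colonies per microgram, then use about 1 µg of desalted construct.
2. Ease recovery and selection. Immediately add medium containing 0.3 to 0.5 M sucrose, 20 mM magnesium chloride and 2 mM calcium chloride. Recover for three hours, plate everything on the lowest fully selective antibiotic concentration, and wait up to five days.
3. Avoid restriction. Compare DNA from standard and dam/dcm-negative E. coli, or pass it through Lactococcus lactis MG1363 if the replicon allows.

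To distinguish these, pulse the control, empty temperature-sensitive vector and construct side by side. Uniformly low counts suggest competence or restriction. Failure of both vector and construct implicates the replicon, temperature or marker, while failure of the construct alone implicates the insert.

One verified transformant is enough, so pool five to ten pulses. If that fails, switch replicon or deliver a mobilisable version by conjugation.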